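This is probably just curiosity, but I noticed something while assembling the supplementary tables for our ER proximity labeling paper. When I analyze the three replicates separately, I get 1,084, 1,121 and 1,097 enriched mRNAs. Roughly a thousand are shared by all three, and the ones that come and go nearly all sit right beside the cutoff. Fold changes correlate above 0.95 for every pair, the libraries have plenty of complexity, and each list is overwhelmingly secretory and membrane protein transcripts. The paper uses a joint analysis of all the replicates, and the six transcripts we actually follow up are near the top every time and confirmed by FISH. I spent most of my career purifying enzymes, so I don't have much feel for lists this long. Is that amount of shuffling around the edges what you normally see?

Yes, that's normal, and your agreement is very good. About 90% of each list is shared by all three replicates, and the differences fall just where they should.

Enrichment is continuous, so any cutoff runs through a crowd of transcripts with nearly identical values. With a twofold threshold, for example, an RNA measuring 2.1, 1.9 and 2.1 drops off one list despite excellent reproducibility. It is much like pooling column fractions above a fixed activity: the peak makes it in every time, while the shoulder fractions vary between preps.

The joint analysis is the right list to report, and your six transcripts are well clear of the boundary and independently confirmed. In the supplement, include the joint fold change, adjusted p value and individual replicate fold changes for every transcript tested, so readers can see whether a favorite narrowly missed. There is nothing here that needs another experiment.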